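Molecules separated from their destination by a barrier may never arrive.

A peptide released by bacteria can almost vanish from an assay based on acid extraction, probably because membrane vesicles keep it enclosed. A detergent-based assay reveals the product that the first method misses.

In living mouse kidneys, dye placed under the capsule labels some tubules but hardly marks the collecting ducts. Their cells then seem unresponsive, probably for lack of access. Both methods take passage for granted.

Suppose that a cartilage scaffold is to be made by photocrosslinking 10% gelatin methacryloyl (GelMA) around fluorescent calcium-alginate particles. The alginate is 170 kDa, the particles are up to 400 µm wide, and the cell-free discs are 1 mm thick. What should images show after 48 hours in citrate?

This plan also depends on passage through a surrounding material, which can stop large molecules while admitting small ones. GelMA stands where the vesicle or kidney tissue stood, and alginate must cross it. Fluorescence may therefore persist, especially centrally, and be misread as a failure of citrate to remove calcium.

Breaching this barrier would damage the scaffold, so alter the alginate. Its long chains are probably retained even after their crosslinks are gone. Three days of stirring at 80 °C and 20 mg/mL reduces them to about 16 kDa, which can clear within 48 hours. Since published experience is mixed, image heated and unheated preparations side by side, and adopt one only if its central signal disappears.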